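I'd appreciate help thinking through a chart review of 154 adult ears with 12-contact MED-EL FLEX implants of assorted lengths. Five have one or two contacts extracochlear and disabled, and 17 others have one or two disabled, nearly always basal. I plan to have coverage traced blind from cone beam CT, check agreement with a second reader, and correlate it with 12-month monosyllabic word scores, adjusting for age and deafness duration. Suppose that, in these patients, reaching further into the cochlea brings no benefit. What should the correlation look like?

If deeper reach brings no benefit, coverage can correlate systematically with word scores only through something linked to both. Disabling contacts is one candidate, because besides removing unwanted stimulation it reduces the channel count and redistributes frequencies. An incomplete insertion could therefore lower both coverage and performance, producing a positive correlation.

Here, however, only five of 154 ears have that direct link, and each retains ten or eleven channels, around or above the number at which word recognition in quiet largely levels off. Those ears would need large deficits and extreme coverage values to move the correlation much. The other 17 also retain ten or eleven channels, and switching off a basal contact does not change how far the tip reaches. Metal blooming on CT blurs the tip position slightly, but blind tracing makes that noise rather than a source of association.

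Array choice could also carry information about the patient. If shorter arrays went to ears with better residual hearing, the correlation could tilt negative. That would require a sizeable group with an advantage persisting after adjustment, such as users of electric-acoustic stimulation. Nothing stated establishes this, and the charts can readily show it.

The adjusted correlation should therefore be near zero, with a flat, widely scattered plot. With 154 ears, sampling alone would put it between roughly -0.16 and +0.16 about 95% of the time. The 22 ears with disabled contacts can stay in, and excluding them should change little.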